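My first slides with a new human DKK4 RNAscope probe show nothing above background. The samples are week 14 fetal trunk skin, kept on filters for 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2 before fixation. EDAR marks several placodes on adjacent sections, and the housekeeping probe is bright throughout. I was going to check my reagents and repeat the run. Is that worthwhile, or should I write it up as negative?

Writing this up now would probably pass off a technical failure as biology. Blank DKK4 staining is expected in uncultured human fetal skin, but your tissue received WNT3A and RSPO2, which should induce clear signal. Troubleshoot as you intended. EDAR and the housekeeping probe show that RNA survived, so concentrate on the DKK4 probe's identity, channel and detection reagents, then on the proteins' dilution, storage and activity. Repeat with fresh reagents and a vehicle control, and look for clearly stronger staining in the treated pieces.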